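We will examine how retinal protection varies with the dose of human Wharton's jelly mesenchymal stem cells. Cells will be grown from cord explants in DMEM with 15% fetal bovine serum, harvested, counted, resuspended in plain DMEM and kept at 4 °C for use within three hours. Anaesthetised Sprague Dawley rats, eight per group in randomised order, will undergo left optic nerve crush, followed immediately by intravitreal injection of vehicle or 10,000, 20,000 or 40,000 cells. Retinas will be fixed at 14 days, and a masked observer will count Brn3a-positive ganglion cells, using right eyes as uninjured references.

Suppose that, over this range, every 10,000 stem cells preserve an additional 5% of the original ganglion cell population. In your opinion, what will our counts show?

Let's begin with the gap between the cells we count and the cells we inject. They wait in cold, serum-free DMEM, and any deaths would flatten the dose response, an error that the vehicle group cannot cancel. To halve the slope, though, we would have to lose half the cells. Mesenchymal stem cells generally tolerate three hours at 4 °C, with losses of roughly a tenth or less, and randomised order spreads the wait across groups. With gentle resuspension before each injection, delivered doses should be close to those intended.

Next we compare the two eyes. The right eye escapes both crush and injection, but it can show a mild glial response to injury on the other side. Any resulting ganglion cell loss should be small, so it remains a reasonable measure of the original population. Any protection from the needle puncture itself is shared by the vehicle group.

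Then we ask whether Brn3a marks injured and healthy cells equally. Injured ganglion cells can reduce its expression before dying, so the right eye does not calibrate that away, and we may somewhat undercount survivors. To erase the trend, most rescued cells would have to remain alive without detectable Brn3a. By 14 days the main wave of death has passed, and Brn3a generally follows survival well enough to make that unlikely.

We should therefore see a roughly linear rise, with 10,000, 20,000 and 40,000 cells adding about 5, 10 and 20 percentage points of the right-eye count above vehicle. If vehicle-treated retinas retain roughly 15%, the treated groups would retain about 20%, 25% and 35%. The smallest step may be hard to distinguish with eight rats, but the overall dose response should be visible.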